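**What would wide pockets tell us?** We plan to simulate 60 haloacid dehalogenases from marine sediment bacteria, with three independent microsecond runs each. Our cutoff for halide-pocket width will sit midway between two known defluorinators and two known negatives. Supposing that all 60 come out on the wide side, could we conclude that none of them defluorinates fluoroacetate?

**Best answer:** Most readers will ask about sampling, but triplicate microsecond runs are a generous allowance for a local distance. My concern is that four examples are defining a test for a whole family. Tiny groups often differ by chance, and when function depends on many parts of a protein, a gap at one site can vanish as examples accumulate.

Your cutoff is such a gap. Sixty wide pockets would describe the models' geometry, and calling them sixty negatives could write off real defluorinators.

Simulated compactness doesn't distinguish the two kinds of haloacid dehalogenase, and neither does clade membership. Specificity depends partly on residues outside the active site, notably the C-terminus. Align your sequences, ends included, with assayed positives and negatives, and train a random forest on the labelled ones. Check it on held-out sequence clusters, since this approach is only lightly validated. Then assay diverse candidates scoring above about 0.8, plus a few lower ones, with 1 mM fluoroacetate for 24 hours at 37 °C. Call an enzyme dechlorination-only when it fails there but cleaves chloroacetate.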